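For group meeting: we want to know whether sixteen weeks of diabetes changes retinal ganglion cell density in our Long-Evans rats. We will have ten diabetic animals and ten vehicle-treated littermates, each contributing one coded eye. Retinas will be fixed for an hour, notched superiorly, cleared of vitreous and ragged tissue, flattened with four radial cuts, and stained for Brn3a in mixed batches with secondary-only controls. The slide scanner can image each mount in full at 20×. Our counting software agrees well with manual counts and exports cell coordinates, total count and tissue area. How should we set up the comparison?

We could simply divide total count by tissue area, but we should think about what determines that area. Clearing ragged tissue tidies the mount and also decides which retina gets measured. Ganglion cells are much sparser at the periphery, so trimming the rim raises mean density while lowering total count. If diabetic retinas are more fragile or their vitreous is harder to remove, we might trim them more and mask a real loss. We don't know that this will happen, but coding the eyes would not prevent it, and switching to total count could create an apparent loss instead.

The radial cuts worry us less, since they remove little tissue and the gaps can be excluded from the area. Fixation and flattening alter dimensions, but both groups get the same handling. Leaky diabetic vessels could leave immunoglobulin for the secondary antibody to bind, which our secondary-only controls should reveal. Mixed batches cover staining drift, full scans remove field selection, and the software already agrees with manual counts.

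Brn3a marks ganglion cells, but its expression can also fall in stressed cells that are still alive. That limits our claim to Brn3a-positive density without spoiling the comparison. Diabetic rats may also grow less, and a smaller retina could pack the same cells more tightly, so area is worth seeing beside density. Usefully, the notch, optic disc and exported coordinates let us compare equivalent territory without further bench work.

We will keep the protocol and, before decoding, define rings around the optic disc, divided into quadrants and extending only as far as tissue is intact in all twenty mounts. Our primary outcome will be Brn3a-positive density across those sectors, weighted identically for every retina, giving one value per rat for a comparison that accounts for litter. Total count and area will accompany it, and our conclusion will apply to the region we retained.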